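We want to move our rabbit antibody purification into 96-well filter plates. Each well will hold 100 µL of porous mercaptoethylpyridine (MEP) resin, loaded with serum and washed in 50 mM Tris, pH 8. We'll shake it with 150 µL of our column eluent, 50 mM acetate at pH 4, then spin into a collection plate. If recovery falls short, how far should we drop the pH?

Moving to plates replaces a continuous stream with a single soak, in barely more liquid than solid. A stream keeps delivering fresh reagent and removing product. A soak does neither, so the reagent can be used up while the product remains free to rebind.

In your wells, the acetate must contend with both the ligand and the Tris held in the pores. I suspect that much of the antibody will stay put, making the plate format seem a failure. On non-porous magnetic MEP particles at about 20 mg/mL, that eluent can release under 20%. Laboratories disagree even about those, and your resin is different, so this needs testing.

On those particles, stronger acetate and a thinner suspension can achieve more than a pH below 4. With 0.5 M acetate, release can reach about 75%, although around a quarter of the eluted protein is then contaminant. Buffer capacity and ionic strength probably contribute, in unknown shares.

Devote one plate to 0.05, 0.1, 0.25, 0.5 and 1 M acetate, all at pH 4, in your planned volume and in a larger one. Collect a second elution separately. Measure each eluate's pH, assay antibody rather than total protein, and look for albumin on a gel. Adopt the lowest strength that returns enough antibody in a volume you can use.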